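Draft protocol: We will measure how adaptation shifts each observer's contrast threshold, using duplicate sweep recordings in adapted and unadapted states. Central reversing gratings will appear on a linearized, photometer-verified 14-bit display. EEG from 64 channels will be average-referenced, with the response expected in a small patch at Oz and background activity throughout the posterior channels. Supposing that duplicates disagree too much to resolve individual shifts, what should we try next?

Comments: Inaccurate low contrasts would be most people's first suspect, but your calibrated high-resolution display makes that unlikely.

Consider instead that the target is confined to one spot, the interference spans its region, and the correction is averaged over everywhere. A global correction does little about a regional disturbance. A local one can remove much of it, and is worthwhile whenever it takes away proportionally less of the target.

Here the average reference leaves posterior activity competing with a response that adaptation can weaken further. Estimates will scatter or fail, and a real shift could be reported as absent.

Before collecting more data, reanalyze with a small occipital reference containing Oz. It approximates a Laplacian, and can cancel enough shared noise to lift z-scores and stabilize contrast thresholds, although the response itself shrinks. Add this fallback:

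1. Repair faulty channels, and check on average-referenced maps that the peak stays compact in both states.
2. Re-reference every channel to the mean of Oz, O1, O2, POz and Iz.
3. Recompute z-scores from the trial-averaged waveforms at each step.
4. For each observer and state, take thresholds from the electrode with the highest mean z over the more visible half of the sweep. Never average the five reference channels.
5. Compare failed estimates and ICC(3,1) between duplicates under the two references, and retain the local one if it improves them.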